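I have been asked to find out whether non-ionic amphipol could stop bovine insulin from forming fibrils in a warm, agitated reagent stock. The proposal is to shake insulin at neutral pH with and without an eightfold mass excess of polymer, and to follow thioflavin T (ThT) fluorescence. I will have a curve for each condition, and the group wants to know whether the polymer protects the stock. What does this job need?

I should put any low-signal polymer sample under the electron microscope before telling the group that it has no fibrils. My reason comes from Aβ42. When its monomer spends 24 hours at pH 9.0 with an eightfold mass excess of this amphipol, it gives little ThT fluorescence but abundant visible fibrils. That is not established for insulin or for neutral pH, so here it is something to check for.

I will incubate both conditions until insulin alone forms fibrils, letting that control set the timing. For the grids, I will start from the Aβ42 recipe: dilute to 15 μM, adsorb 5 μL on glow-discharged carbon for one minute, and stain with 0.75% uranyl formate for one minute. Then I will compare several fields per sample. I must not count little spheres as insulin oligomers, because empty amphipol particles can look similar.

If I see fibrils, protection is incomplete. Could it still be partial? Pictures will not tell me, as a small share of the protein can fill a grid. Even for Aβ42, it is unsettled whether the polymer obstructs the dye or really cuts fibril mass.

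I therefore need an amount measured without dye. Pelleting is my first thing to try, and I will have to validate it myself. In the presence of polymer, preformed insulin fibrils must sediment and fresh insulin must stay in solution. If that holds, I will wait for the control to plateau, read both samples against matched blanks, centrifuge, and measure total and supernatant insulin by HPLC. The difference gives the pelleted protein.

Should fluorescence fall clearly further than pelleted protein, I will quantify without dye, though I will not have learned the mechanism. Should they fall proportionally, I will report reduced aggregation. Should neither fall, I will keep ThT. I am booking the microscope now and will claim partial protection only on dye-free numbers.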